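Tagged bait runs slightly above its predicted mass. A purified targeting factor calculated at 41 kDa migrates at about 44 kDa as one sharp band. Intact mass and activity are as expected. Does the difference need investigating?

No, an apparent mass of 44 kDa for a 41 kDa protein is well within the normal error of SDS-PAGE. Mobility depends on charge and SDS binding as well as size, so acidic stretches, tags and linkers often slow a protein slightly. Prestained markers are also approximate and shift between gel systems.

The intact mass is the much more accurate measurement, and its agreement rules out extra sequence or a covalent modification of that size. With one sharp band and the expected activity, the preparation is ready to use.

Record the apparent size along with the gel type and ladder, and keep an aliquot as a reference for future batches. Look again only if a later preparation runs differently beside it, develops a doublet or smear, or loses activity.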